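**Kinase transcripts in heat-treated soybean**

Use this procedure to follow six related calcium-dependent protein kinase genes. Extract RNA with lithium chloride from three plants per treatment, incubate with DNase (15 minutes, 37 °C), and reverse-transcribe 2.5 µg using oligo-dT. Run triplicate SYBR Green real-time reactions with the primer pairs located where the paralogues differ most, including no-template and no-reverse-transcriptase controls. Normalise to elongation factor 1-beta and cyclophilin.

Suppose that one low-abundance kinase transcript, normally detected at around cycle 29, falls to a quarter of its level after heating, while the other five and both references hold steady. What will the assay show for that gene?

Let's start with the arithmetic. A quarter as much template needs two extra doublings, so with efficient primers we move from about cycle 29 to about cycle 31. The references hold steady, so normalisation preserves that shift.

Now, could something else be glowing by cycle 31? SYBR Green reports any double-stranded DNA, so primer dimers or a stray product could put a floor under the signal. To turn our fourfold drop into a twofold one, that background would have to equal half the original target signal, which means coming up by itself at around cycle 30. Dimers from reasonable primers usually appear in the mid-thirties or later, if at all. As a rough estimate, background at cycle 36 would add only 3% to the heated signal. Anything early enough to matter should show in our no-template wells, and a melt curve would help reveal an extra product that forms only with cDNA.

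We might also wonder about signal from the five unchanged paralogues or from genomic DNA. But our primers sit where the paralogues differ most, the RNA is DNase-treated, and the no-reverse-transcriptase wells test for leftover DNA. Nothing here suggests either source approaches the level needed to hide the fall.

So we expect the assay to show the drop faithfully. That gene will cross threshold about two cycles later, near cycle 31, giving a ΔΔCt of about +2 and relative expression of about 0.25, while the other five stay near 1.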